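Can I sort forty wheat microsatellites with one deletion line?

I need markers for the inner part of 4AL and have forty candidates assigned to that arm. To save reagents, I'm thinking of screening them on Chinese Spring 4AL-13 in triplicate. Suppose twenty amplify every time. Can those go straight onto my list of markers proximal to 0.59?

True terminal deletions are nested, so a marker that survives a big deletion must survive every smaller one. That gives you a test that triplicates cannot provide. You need it because 4AL-13 retains some sequence from near the tip, likely as a reattached piece too small to show by banding. Most of your positives should really be proximal, but any within that sequence will amplify just as reliably.

Run all forty across the 4AL series, alongside euploid, 4A nulli-tetrasomic and arm-specific DNA. Sort the lines by their marker patterns, since the published fraction lengths put several distal breakpoints in the wrong order. Then check each 4AL-13 positive in every line broken farther out.

If some are missing from those lines and reshuffling the order cannot fix it, suspect the retained fragment and bin them separately using the other lines. Compare your placements with a genetic map, watching for matches to 7AS and 7DS, which point toward the 7BS segment on distal 4AL.

Keep for your list only the positives that all the less deleted lines share.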